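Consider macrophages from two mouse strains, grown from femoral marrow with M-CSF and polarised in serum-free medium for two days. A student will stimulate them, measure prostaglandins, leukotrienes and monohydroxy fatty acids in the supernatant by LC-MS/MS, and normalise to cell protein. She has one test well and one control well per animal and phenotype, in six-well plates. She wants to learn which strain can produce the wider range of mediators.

The telling detail is that these are polarised mouse marrow macrophages, in which calcium ionophore can be a poor trigger. Mediators are made on demand, so the measured amount is roughly background plus average net formation rate multiplied by time. With 2.5 µM A23187 for 15 minutes, that sum may fall below detection even when the enzymes are present. The repertoire then looks falsely narrow.

It follows that the only test well should receive whichever treatment accumulates more product. The working choice is sterile-filtered Staphylococcus aureus-conditioned medium, which tends to yield considerably more COX and 5-, 12- and 15-LOX products. Add 15 µL to cells in 1.5 mL PBS with 1 mM calcium chloride, incubate for 3 hours at 37 °C, and collect into 3 mL ice-cold methanol with deuterated standards for extraction. Estimate background with 1% uninoculated broth.

The advantage could come from rate or time, and the scant evidence differs among laboratories. She should therefore check that each class gives a value clearly above one:

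Induction = (stimulated amount / stimulated protein) ÷ (control amount / control protein).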